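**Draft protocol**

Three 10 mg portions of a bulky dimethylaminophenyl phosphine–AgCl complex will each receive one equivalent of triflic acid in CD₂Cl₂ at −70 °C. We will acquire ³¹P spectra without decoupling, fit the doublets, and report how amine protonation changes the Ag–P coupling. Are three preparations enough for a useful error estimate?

**Comments**

Replication cannot reveal a fault that every sample shares, and each of these asks a labile metal to remain bound despite having an insoluble alternative. Precipitation can pull such a system wholly over to another compound. Here triflic acid gives AgCl and phosphonium salt, even cold. You would reproducibly measure a P–H splitting near 480 Hz and report it as Ag–P coupling. Three preparations are a reasonable start after these changes:

1. Substitute one equivalent of 4 M HCl in dioxane (0.25 µL per µmol), added over dry ice. Chloride probably retains silver by forming an ammonium/P–AgCl₂⁻ zwitterion, so report the coupling change as the effect of adding HCl, not of amine protonation alone. HBF₄ is untested, but likely to fail as triflic acid does.
2. Transfer cold and begin at −70 °C, with proton decoupling.
3. Warm to −60 °C and then −50 °C to resolve the broad doublet, near 485 Hz.
4. Fit all replicates at one temperature, never exceeding −50 °C, above which decomposition begins.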